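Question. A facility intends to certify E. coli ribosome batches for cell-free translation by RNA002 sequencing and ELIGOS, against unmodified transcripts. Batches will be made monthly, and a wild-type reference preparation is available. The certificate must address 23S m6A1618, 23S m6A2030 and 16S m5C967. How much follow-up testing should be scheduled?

Model answer. The workload depends on which negatives mean anything. An inspection that is blind to a feature flags good and bad products alike, and it can be blind to one feature while seeing another of identical composition.

Here A1618 and C967 are normally uncalled, so rejecting on missing calls would fail sound batches. Waiving m6A altogether would let A2030 defects through, because that site is normally called. The difference has no known explanation, and results vary among laboratories.

The facility should first process its reference identically and establish detectability for each site. If the usual pattern holds, every batch needs an independent assay, such as oligonucleotide mass spectrometry, for A1618 and C967. A2030 needs follow-up when its call disappears despite good coverage, which suggests reduced RlmJ methylation. Those batches should be held for comparison of error rates with the reference and transcript, followed by site-specific confirmation.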